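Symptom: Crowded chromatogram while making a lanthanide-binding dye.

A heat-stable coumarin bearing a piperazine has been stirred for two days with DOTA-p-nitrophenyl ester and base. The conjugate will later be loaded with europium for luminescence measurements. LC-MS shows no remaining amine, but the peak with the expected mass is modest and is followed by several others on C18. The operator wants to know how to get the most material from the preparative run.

The usual response is to inject everything and collect the expected mass, which can send usable conjugate to waste. Later peaks may be product with one to three extra p-nitrophenyl groups on the chelator, and heat removes these groups.

Check: Search for neutral masses of amine + 386.18 + 121.02n, with n from 0 to 3. Doubly charged ions fall 60.5 apart. If only n = 0 appears, go straight to purification.

Remedy: Stir the reaction mixture at 70 °C for 3 hours, before any evaporation or acidification, because losing the base should slow cleavage. Try an aliquot first if the dye's tolerance of warm base is unknown. Reanalyze a cooled sample, looking for loss of the adducts and growth of the product. If adducts remain, keep heating with hourly checks, and stop at any degradation.

Then cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA. Freeze-dry fractions that are at least 95% pure and free of adducts and metal complexes.

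The gain is not well documented, so estimate it from your own peak areas, allowing for the adducts' extra UV absorbance.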